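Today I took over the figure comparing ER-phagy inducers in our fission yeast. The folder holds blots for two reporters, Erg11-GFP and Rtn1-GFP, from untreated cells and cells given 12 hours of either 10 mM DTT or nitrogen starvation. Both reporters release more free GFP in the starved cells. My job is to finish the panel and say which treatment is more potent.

Their agreement doesn't settle it for me. Both reporters depend on vacuolar digestion, and DTT can suppress that, perhaps enough to make the stronger inducer look weaker.

I want a measure that needs no digestion. I'll put fsc1Δ cells, which accumulate unfused autophagosomes, through the same three conditions. In electron micrographs of over 50 cells each, I'll score double rings per cell, meaning autophagosomes with membrane cargo inside. Evidence for a reversal is thin, so I won't presume DTT wins. I'll rank by these counts, supported by imaging of vacuolar delivery, and label the blots "processing."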